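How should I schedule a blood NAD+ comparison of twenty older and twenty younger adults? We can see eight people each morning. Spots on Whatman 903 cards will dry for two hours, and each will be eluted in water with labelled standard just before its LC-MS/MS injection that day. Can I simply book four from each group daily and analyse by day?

Best answer: With a crude extract and a study spread over days, I first look for time in which unquenched material could keep reacting, because that adds a change that the donor never had. Blood spot NAD+ is vulnerable in both directions. It falls over days on cards, and can rise about 1.5- to 2.7-fold over weeks in frozen water eluates, probably enzymatically. That rise can mask deficiency, so stored eluates need acetonitrile or guanidinium-coated cards.

Both changes require a wait, however, and your samples go from drying to elution to injection without being stored. Freshly analysed water eluates are a sound way to measure NAD+. Keep your cards and your solvent, book four from each group per morning, mix their order, and include day as a blocking factor in the analysis.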